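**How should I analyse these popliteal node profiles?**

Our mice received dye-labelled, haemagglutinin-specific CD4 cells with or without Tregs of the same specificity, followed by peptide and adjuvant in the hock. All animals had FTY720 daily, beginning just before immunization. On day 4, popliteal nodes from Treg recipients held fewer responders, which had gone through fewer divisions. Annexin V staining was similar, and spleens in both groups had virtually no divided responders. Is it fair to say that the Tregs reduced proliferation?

**Best answer**

The daily FTY720 in both groups is what matters here. It blocks lymphocyte exit from nodes, and the lack of divided responders in the spleens indicates that the block held.

When exit is possible, a lone node harvest is risky. Control nodes export their divided cells, whereas antigen-specific Tregs seem to detain them, which can hide or reverse the apparent suppression. You would then need counts and profiles from node, spleen and target tissue over successive days. In your mice, the progeny stayed put in both groups, so you can compare the nodes directly.

Exclude the transferred Tregs and calculate absolute live responders per node. Provided there are enough undivided and divided cells to fit, compute the expansion index as ΣNᵢ/Σ(Nᵢ/2ⁱ), with Nᵢ cells in generation i. Compare the groups using each mouse as one replicate. If controls have run out of resolvable dye, the profiles may understate the difference.

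With fewer cells, fewer divisions and similar apoptosis, your reading is sound. State that it applies to day 4 under FTY720 treatment.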